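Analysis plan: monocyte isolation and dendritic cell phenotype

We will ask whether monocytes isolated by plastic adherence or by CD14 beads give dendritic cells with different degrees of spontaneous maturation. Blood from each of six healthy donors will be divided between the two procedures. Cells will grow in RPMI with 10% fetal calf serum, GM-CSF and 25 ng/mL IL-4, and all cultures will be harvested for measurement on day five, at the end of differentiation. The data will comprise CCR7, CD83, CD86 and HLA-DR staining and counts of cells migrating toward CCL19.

The standard medium is appropriate for this study. IL-4 needs to be removed when differentiated cells go on to mature in TNF-α, because keeping it then costs at least half of their surface CCR7 and reduces chemotaxis. These cultures end with differentiation, for which IL-4 is required. Withdrawing it early would change the very cells we want to compare.

1. We will seed both preparations at the same monocyte density and feed them on the same schedule, using the same lots of serum, GM-CSF and IL-4.

2. On day five, we will collect all cultures with the same gentle technique and record yield and viability.

3. We will stain the four markers together with CD14, CD209 and a viability dye. Analysis will be restricted to live single dendritic cells, with fluorescence-minus-one controls setting the CCR7 and CD83 gates. Each donor's two samples will be acquired in one session.

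4. We will record the percentage of positive cells and the median fluorescence for each marker. The percentage positive for CCR7 will be the primary outcome.

5. Equal numbers of live cells will migrate for five hours through 8 µm pores toward 500 ng/mL CCL19 or medium alone. For each preparation, specific migration will be 100 × (cells recovered with CCL19 − cells recovered with medium) ÷ cells loaded.

6. We will average replicate wells and treat the donor as the unit of analysis. For each outcome, we will plot the paired values and report the mean difference between procedures with its 95% confidence interval.

7. Low CCR7, low CD83 and little specific migration will be read as the normal immature state. If one procedure consistently gives higher values, we will adopt the other for making resting cells. If neither does, we will choose on yield and cost.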